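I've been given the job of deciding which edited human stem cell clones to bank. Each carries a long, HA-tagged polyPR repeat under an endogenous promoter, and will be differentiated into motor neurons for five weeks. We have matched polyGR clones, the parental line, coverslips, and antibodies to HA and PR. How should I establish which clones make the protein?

The obvious choice, one stain backed by another, sends both tests through the same bottleneck. A failure there would give me two matching wrong answers. Eye scans can do this when collagen shifts the polarization of light and intact tissue looks missing from every viewing plane.

My bottleneck would be the amount of epitope accessible in fixed cells. Long polyPR in knock-in mouse sections can evade both antibodies, even though tagged polyGR and short, overexpressed polyPR are visible. The cause is unknown, and cultured neurons may differ, but I'd risk throwing away good clones.

I'll therefore harvest unfixed wells. Quantitative RT-PCR from an upstream exon junction into the tag will compare transcripts across all clones. For protein, I'll sonicate cells in RIPA with 2% SDS and use a sensitive polyPR sandwich immunoassay, with parental cells for background and polyGR cells for specificity. I'll bank the lysate-positive clones, and stain a few to learn whether imaging detects them.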